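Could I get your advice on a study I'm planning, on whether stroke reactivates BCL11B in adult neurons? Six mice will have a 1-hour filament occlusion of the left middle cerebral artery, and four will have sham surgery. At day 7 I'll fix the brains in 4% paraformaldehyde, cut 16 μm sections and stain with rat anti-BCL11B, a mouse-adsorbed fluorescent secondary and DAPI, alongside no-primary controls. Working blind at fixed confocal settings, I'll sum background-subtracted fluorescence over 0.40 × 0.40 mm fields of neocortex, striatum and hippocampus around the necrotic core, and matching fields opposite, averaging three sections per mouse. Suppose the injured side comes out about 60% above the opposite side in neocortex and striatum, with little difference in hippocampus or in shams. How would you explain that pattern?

Your readout adds up everything fluorescent in a field, so it responds to the number of positive nuclei, their brightness and any residual background. BCL11B is also already abundant in adult striatal medium spiny neurons and deep cortical neurons, so the rise would sit on a substantial baseline.

T lymphocytes express BCL11B and are present a week after stroke, so could they produce the rise with no neuronal change? Roughly, a striatal field of this size contains one or two hundred positive neurons. Adding 60% would take around a hundred equally bright nuclei per field, and probably more, since lymphocyte nuclei are small. Outside the core I would expect a few to a few tens. They could contribute in cortical fields with a low baseline, but are unlikely to explain both regions.

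Damaged tissue also contains autofluorescent macrophages and leaked mouse IgG. Your adsorbed secondary and no-primary controls address these, provided the controls include the injured regions.

Finally, the fields could contain different numbers of positive neurons. Neuronal death would work against your result, and tissue contraction is unlikely to pack survivors 60% more densely by day 7. Cortical depth matters more, since including extra layer V could raise the signal considerably, so match layers carefully. That would not explain the striatum.

The likeliest explanation is therefore increased BCL11B in surviving neurons near the infarct. The quiet hippocampus fits, since it lies largely outside the middle cerebral artery territory, and the shams argue against an effect of surgery alone. I would report increased peri-infarct BCL11B immunoreactivity, probably neuronal. To call it reactivation, you would need to show that normally negative neurons switch it on. A NeuN and CD3 co-stain, with positive fractions and intensity per nucleus, would confirm the cell type and help separate brighter neurons from newly positive ones.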